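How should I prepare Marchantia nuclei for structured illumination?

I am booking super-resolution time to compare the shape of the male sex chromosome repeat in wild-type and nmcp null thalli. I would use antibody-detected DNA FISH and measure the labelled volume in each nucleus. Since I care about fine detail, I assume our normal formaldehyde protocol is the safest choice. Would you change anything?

Best answer: Yes, cut the formaldehyde to 0.1% for both genotypes. With normal fixation this repeat shows up in wild type and vanishes in the null, and you should not count on better resolution to recover it. At 0.1% it reappears as a spread-out, interior signal.

Use 125 µL of 16% stock per 20 mL of finished fixative, and treat the thalli side by side, equally long and at one temperature, ahead of nuclear isolation. Before your session, confirm on an ordinary microscope that the nuclei are whole by DAPI and that wild type looks as usual. Note the percentage of whole nuclei that label. If none do in the null, test ethanol and acetic acid chromosome spreads with a wild-type male control before deciding the sequence is gone.

Your concern about detail is reasonable, because preservation of native mutant chromatin under such mild fixation is unproven, and tidy outlines will not settle that. Mention this limit in your methods, and compare volumes using matched 0.1% preparations.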